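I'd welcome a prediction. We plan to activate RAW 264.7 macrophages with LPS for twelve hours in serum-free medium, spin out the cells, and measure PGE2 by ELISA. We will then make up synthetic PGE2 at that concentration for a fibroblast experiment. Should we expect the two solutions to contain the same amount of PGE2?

Most people would ask about prostaglandins carried in with serum, but you have none.

I would look at the step where a reading from a complex sample becomes the quantity of one molecule. Unrecognised contributions enlarge that quantity, and a blank lacking them cannot help. Pharmacologists meet this when they count all drug disappearance from microsomes as metabolism, although some has other, unexplained causes.

Your macrophages release PGD2 and thromboxane, which blank medium lacks. If these register, your synthetic solution will be the stronger one, and could make PGE2 seem sufficient for an effect it cannot produce at its real level.

Such supernatants can read notably higher by PGE2 ELISA than by LC-MS/MS, probably through that cross-reaction. Findings are inconsistent between labs, so compare paired aliquots yourself. Add 2–3 ng/mL PGE2-d4 before extraction, ensure that PGD2 separates, and dose from the LC-MS/MS figure. Keep the ELISA for relative changes.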